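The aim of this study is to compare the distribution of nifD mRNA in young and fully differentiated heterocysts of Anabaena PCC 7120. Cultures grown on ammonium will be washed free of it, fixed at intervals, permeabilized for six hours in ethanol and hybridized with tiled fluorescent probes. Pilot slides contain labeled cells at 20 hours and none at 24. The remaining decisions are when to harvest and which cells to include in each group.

Hybridization signal arises only where transcript is present and probes can reach it. A newly completed heterocyst envelope appears to prevent access temporarily, so labeling can disappear and later return. We will therefore collect at 20, 24, 34 and 48 hours regardless of intervening blanks. Low-pigment cells with thick envelopes will enter the mature group, and late signal will never by itself identify a proheterocyst. Since recovery is sparsely documented and may involve only some cells, we will report labeled fractions and check blanks with a ribosomal probe and RT-qPCR.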